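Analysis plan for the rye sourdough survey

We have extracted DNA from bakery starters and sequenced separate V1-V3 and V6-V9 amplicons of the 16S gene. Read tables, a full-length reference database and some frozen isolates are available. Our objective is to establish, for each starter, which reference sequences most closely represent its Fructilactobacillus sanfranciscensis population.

Each community will be reconstructed in SMURF three ways under the same settings: V1-V3 alone, V6-V9 alone, and jointly. The joint model fits counts, so uneven amplification and miscalled bases can add candidates that intersecting lists would have removed. Its average advantage may therefore not extend to our species.

The database will match our primers and read length, with two mismatches permitted per primer. We will drop reads under 0.01% of their regional total, along with references lacking reads in a region whose primers they match perfectly.

For every run, we will pool all groups of indistinguishable F. sanfranciscensis references, share each group's frequency evenly among its members, and normalize within the species to obtain p. The primary outcome will be ambiguity, exp(−Σ p ln p), reported for all three runs.

The lowest value will determine the provisional list. Wherever a single region wins, we will inspect regional count imbalances and added references that amplify only once. Because this selection rule is unvalidated, we will verify candidates against both read sets and full-length Sanger sequences from available isolates.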